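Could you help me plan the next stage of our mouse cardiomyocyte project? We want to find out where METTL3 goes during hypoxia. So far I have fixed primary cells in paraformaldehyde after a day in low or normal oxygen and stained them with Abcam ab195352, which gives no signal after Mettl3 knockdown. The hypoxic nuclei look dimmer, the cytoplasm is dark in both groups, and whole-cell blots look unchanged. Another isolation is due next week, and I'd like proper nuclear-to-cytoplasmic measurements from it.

Change the staining antibody before you use those cells. In immunofluorescence, ab195352 reports nuclear METTL3 but gives little or no signal from the cytoplasmic protein. Knockdown cannot expose this, because an invisible pool has no signal to lose. Dimmer nuclei with an unchanged total could mean that protein has moved to where your stain misses it, and reanalyzing the images won't recover it.

First, order Proteintech 15073-1-AP, which stains both pools. Run a dilution series on control and knockdown cardiomyocytes, and keep the dilution that distinguishes them best in the cytoplasm as well as the nucleus. Diffuse background can easily pass for protein.

Second, include a cytoplasm-positive sample. A 24-hour treatment with 5 mM aspirin and 3 mM nicotinamide can provide one in breast cancer cells. Don't assume it works in cardiomyocytes without confirming it by blot.

Third, reserve dishes from each condition for fractionation. Probe total, nuclear and cytoplasmic lysates for METTL3, with lamin B1 and GAPDH to assess purity. Your current antibody recognizes both pools once they are denatured, so use it here.

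Fourth, if the cells tolerate it, put tagged METTL3 back after knockdown. Staining for the tag and for METTL3 should reveal the same shift under your paraformaldehyde protocol.

Fifth, after the positive sample stains as expected, subtract each compartment's background from its mean and divide the nuclear value by the cytoplasmic one, cell by cell. Show the two values separately as well.

Trust a shift when microscopy and fractionation point the same way, even if their ratios differ. A gain in clean cytoplasmic fractions without any gain in staining puts the antibody in doubt. This advice rests on one laboratory's evidence, so your controls must establish that your lot works in mouse heart cells. Should the order arrive late, use next week's cells for the fractionation blots.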